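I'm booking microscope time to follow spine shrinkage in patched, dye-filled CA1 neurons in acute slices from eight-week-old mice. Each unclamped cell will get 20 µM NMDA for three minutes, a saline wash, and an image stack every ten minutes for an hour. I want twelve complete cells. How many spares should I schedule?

The number depends on a step you leave to finish by itself. Rinsing removes a stimulant slowly, and a response that reinforces itself may persist on what remains. In your slices, residual NMDA probably keeps driving receptors that depolarization has freed from magnesium block. Some cells never repolarize after this treatment and a plain wash. Nobody can give you a reliable fraction, and replacing them may mean describing spines only on the hardiest neurons.

Change the protocol before booking. Follow NMDA immediately with five minutes of the antagonist APV at 100 µM, from a primed line, and then wash. Keep 1.3 mM magnesium and 1 mM ascorbate in the saline. This still permits synaptic depression. Give time-matched controls the APV alone, count cells that fail to repolarize in a short pilot, and use that count, with your ordinary patching losses, to set the spares.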